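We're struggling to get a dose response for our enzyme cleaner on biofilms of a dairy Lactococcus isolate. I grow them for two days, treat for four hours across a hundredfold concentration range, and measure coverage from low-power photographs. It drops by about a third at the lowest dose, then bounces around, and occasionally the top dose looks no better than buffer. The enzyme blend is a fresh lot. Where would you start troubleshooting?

I'd start with the readout. Coverage barely changes as a biofilm thins, and loosened material can settle back and be counted, so a higher dose can look worse. Treat a plate as usual, rinse twice gently, photograph it, then stain the same wells with 0.1% crystal violet and read at about 590 nm after dissolving in 30% acetic acid. If the stain shows a dose response and the photographs don't, you've found the problem. Include enzyme-only wells, because a concentrated blend can leave deposits, especially with milk residues.

If both readouts plateau, your lowest dose may already remove everything the enzymes can digest. Extend the range another hundredfold downwards in threefold steps, and try 15 to 30 minutes as well as four hours. A stubborn remainder may need a different enzyme or a detergent step.

For the bouncing, suspect uneven sloughing during handling. Use about six replicates with doses scattered across the plate, pipette against the wall, and photograph each well beforehand as its own baseline. Rinse before treatment too, since Lactococcus acidifies its medium enough to suppress many cleaning enzymes, and check the pH at the end.

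The fresh lot is lower on my list, but a quick activity assay against the old lot would settle it. Include heat-inactivated blend to see how much removal comes from the formulation alone.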